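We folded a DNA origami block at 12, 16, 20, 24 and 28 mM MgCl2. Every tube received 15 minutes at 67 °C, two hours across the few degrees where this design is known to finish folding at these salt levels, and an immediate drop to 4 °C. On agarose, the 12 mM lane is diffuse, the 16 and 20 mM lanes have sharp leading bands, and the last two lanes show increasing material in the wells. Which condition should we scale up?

Read this as an ordinary magnesium screen, and choose between 16 and 20 mM.

A lane records both folding and sticking. Magnesium screens the repulsion between DNA backbones. With too little, helices pack poorly and give a diffuse band. With too much, separate objects also stick together, giving slower bands and material in the well. The useful concentration lies between these failures.

Sticking also depends on time. When a ramp runs for days, finished structures may spend most of it warm and associating, so heavy wells need not mean that the salt is wrong. The remedy then is to find the folding window by time-resolved light scattering, anneal only there, and cool quickly. Your tubes, however, spent just two hours in an established window and went straight to 4 °C. There is no warm tail to remove, and salt is what differs between lanes.

Stain signal is roughly proportional to DNA mass, which leads to the usual procedure.

1. Image the gel without saturating any band, and subtract the local background.
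2. In each lane, integrate the leading band, L, the slower bands and smear, S, and the well, W. Exclude free staples, because they were added in excess.
3. Calculate the monomer fraction as L / (L + S + W). Treat it as a ranking, since aggregates may stain unevenly or wash out of wells.
4. Compare the 16 and 20 mM lanes, favouring a high fraction and a tight, fast band. If they are indistinguishable, take 16 mM, which is further from the onset of aggregation.
5. Extract that band and image it by electron microscopy, because mobility alone does not prove the shape is right.
6. Prepare more tubes at the chosen concentration, using the same volume per tube.

Leave the thermal program as it is.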